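Read hastily, an extra peak among bacterial ribosomes on a sucrose gradient says that a drug has blocked their assembly. But prolonged treatment in the cold with vancomycin, a cell-wall antibiotic, can give a particle that sediments alongside true precursors, perhaps through cell lysis.

RNA gels set a similar trap. Researchers halt transcription by withholding one nucleotide, then deduce the starting point from the product's length. If the halt leaks, an RNA that started late and stopped late can be just as long as one that started early. In both cases, location is mistaken for identity.

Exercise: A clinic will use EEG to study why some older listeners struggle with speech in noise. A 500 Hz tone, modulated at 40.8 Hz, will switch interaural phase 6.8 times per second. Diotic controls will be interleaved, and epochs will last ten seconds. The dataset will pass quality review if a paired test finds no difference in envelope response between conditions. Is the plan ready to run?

Solution: The review treats one location as one source, so any second contributor will be misattributed. The 40.8 Hz bin corresponds to the gradient peak or gel band, and the envelope response to its expected occupant. The other occupant is a harmonic of the switching response, since 6 × 6.8 = 40.8. A paired test can detect even a small consistent shift, so sound data could be rejected.

The plan needs revising. Isolated phase changes would lead you to predict suppression, but with periodic switching the 40 Hz response tends to measure somewhat larger. The harmonic may supply the excess, although only the overlap is certain. Unlike excess RNA, it combines according to phase and cannot simply be subtracted.

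Raise the modulation rate to 81.6 Hz, where little harmonic energy remains. Keep the ten-second epochs, average their complex spectra, and inspect 74.8 and 88.4 Hz for switching peaks before trusting the paired test.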